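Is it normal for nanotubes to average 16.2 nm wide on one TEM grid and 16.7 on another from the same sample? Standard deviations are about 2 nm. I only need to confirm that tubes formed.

Yes, that's normal. A 0.5 nm difference is about 3% of the width and a quarter of your standard deviation. Small differences in stain thickness, drying, focus and where you place the edges easily produce that much variation between grids.

To confirm that tubes formed, appearance matters more than width. In negative stain, look for long, parallel-sided objects with two pale walls and a darker central channel, which helps distinguish tubes from solid fibers or flat ribbons. If you see that on both grids, you're done. Save a representative image with a scale bar and report a width of roughly 16 to 17 nm, with the standard deviation and number measured.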